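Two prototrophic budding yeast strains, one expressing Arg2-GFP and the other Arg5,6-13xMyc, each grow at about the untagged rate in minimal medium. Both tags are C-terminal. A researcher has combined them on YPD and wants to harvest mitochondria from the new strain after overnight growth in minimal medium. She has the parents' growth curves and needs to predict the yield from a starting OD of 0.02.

The natural first attempt is to multiply the parents' relative growth rates, a and b, and predict OD(t) = OD(0) × 2^(abt/T), where T is the untagged doubling time. With both near one, six doubling times give about OD 1.3.

However, the double's relative rate is really ab + e, where e describes the tags' interaction. Neither parent carries both tags, so their curves contain no information about e. For Arg2 with Arg5,6, e can approach −1, meaning arginine auxotrophy and almost no harvest.

Known binding partners cannot justify setting e to zero. Cleavage should leave the Arg2-binding kinase untagged, and the combination can still fail. Nor is e constant: deleting SAM5 can rescue this pair while making tagged Arg7 with Arg5,6 fail.

Because the evidence is from plates in one background, measure each genotype directly. Spot tenfold dilutions of washed untagged, single-tagged and double-tagged cells on rich medium and on minimal medium with and without 1 mM arginine. If only the double requires arginine, redesign a tag. Otherwise, predict yield from its own liquid doublings, log2(final OD / starting OD), measured after redilution, because reserves might supply the first one or two.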